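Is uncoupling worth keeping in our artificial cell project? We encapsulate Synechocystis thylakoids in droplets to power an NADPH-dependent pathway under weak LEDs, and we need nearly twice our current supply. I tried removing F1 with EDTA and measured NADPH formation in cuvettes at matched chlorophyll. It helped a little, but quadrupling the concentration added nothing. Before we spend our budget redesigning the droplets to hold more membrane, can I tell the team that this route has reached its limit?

Hold off on the redesign, because your ceiling is probably false. Along with F1, EDTA takes away the phycobilisomes that harvest your weak light. You get freer electron flow from fewer captured photons, leaving a net benefit of only around a third. Thorough stripping followed by antenna replacement can approximately double the original supply.

Isolate intact phycobilisomes on a sucrose gradient in 0.8 M potassium phosphate at pH 7.0. Expose your thylakoids to 10 mM EDTA for one hour at 4 °C, sonicate them cold, and wash twice with 10 mM MgCl₂ replacing the EDTA.

Now mix membranes at 5 µg chlorophyll/mL with phycobilisomes providing about 18 µg/mL phycocyanin and 9 µg/mL allophycocyanin. Leave them for 20 minutes in the dark at room temperature, then spin away unbound material. Titrate the antennae upward until more makes no difference.

Reconstitute unstripped membranes identically and run them with 2 mM ADP, with and without 5 µM FCCP. The FCCP rate is the ceiling to budget around, and your stripped sample should approach it. The doubling rests on narrow evidence, so verify it under your LEDs.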